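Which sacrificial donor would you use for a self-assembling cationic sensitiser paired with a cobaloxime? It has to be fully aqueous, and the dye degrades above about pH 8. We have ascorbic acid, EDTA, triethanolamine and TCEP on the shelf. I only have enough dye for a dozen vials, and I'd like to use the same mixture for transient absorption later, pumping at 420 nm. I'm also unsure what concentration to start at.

I'd use ascorbic acid, starting at 0.1 M and adjusted to pH 5 with NaOH. It buffers itself there and doesn't absorb at 420 nm. Make it fresh under argon, as it yellows in air. Triethanolamine works best too near your pH limit, and EDTA can bind cobalt.

Excess ascorbate can dissolve cationic aggregates, so check emission and scattering in your first vial. If the dye has dissolved and needs aggregation to glow, titrate in NaI, which pairs with the headgroups, until emission plateaus (try 0.5 to 25 mM). Check that your cobaloxime tolerates it.

Spend six vials on 0.03, 0.1 and 0.3 M at pH 5 and 6, rechecking assembly in each. Keep the rest for repeats and controls. If hydrogen stops early, try adding 20 mM neutralised TCEP to recycle dehydroascorbate, which inhibits the reaction.

For transient absorption, aim for an absorbance of 0.3 to 0.5 in a stirred 2 mm cell. Reserve some dye without donor or cobaloxime, assembled the same way, because you'll need the unquenched lifetime.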